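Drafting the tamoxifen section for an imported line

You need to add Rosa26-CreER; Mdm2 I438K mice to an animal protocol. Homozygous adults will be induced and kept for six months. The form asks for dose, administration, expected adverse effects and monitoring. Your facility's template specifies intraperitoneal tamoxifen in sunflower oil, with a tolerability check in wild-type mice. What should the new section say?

A section copied from the template would prescribe avoidable suffering and fail to predict it. Induced intraperitoneally, these mutants develop diarrhea and gut damage and lose weight to humane endpoints. The wild-type check would pass, because those mice lack the mutation that makes the procedure harmful.

**Specify subcutaneous dosing.** Write, "Mice over 20 g will receive tamoxifen subcutaneously, 3 mg on day 1 and 2 mg daily on days 2–4." Explain that this recombines the allele efficiently while keeping weight and gut histology essentially normal.

**List the remaining effects.** Expect lasting elevation of plasma lipase, indicating pancreatic damage, and a mild, temporary increase in liver enzymes. Some males of any genotype reach humane endpoints from hernias roughly two months after induction.

**Describe the monitoring.** Include daily weights around induction and hernia checks in males. Add a recombination measurement at six months, because unswitched cells may repopulate tissues.

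Submit this wording for the imported line, and leave the template in place for lines that already tolerate intraperitoneal dosing.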